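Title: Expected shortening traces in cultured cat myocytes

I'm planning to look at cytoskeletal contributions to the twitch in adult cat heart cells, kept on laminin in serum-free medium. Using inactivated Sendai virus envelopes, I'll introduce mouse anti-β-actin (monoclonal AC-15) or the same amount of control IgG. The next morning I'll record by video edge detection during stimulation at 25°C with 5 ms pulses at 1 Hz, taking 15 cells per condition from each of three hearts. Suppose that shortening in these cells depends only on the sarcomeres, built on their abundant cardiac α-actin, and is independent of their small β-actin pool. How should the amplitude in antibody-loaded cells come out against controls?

Your two groups share the envelopes, the IgG load, the night in culture and the pacing, so any membrane damage or culture-related loss of contractility should cancel. What remains is what the antibody binds and what comes with it in the vial.

Binding to cardiac α-actin would not cancel, because control IgG would have no equivalent effect. The actins are very similar, and α-actin is abundant enough that weak binding deserves a thought. However, AC-15 recognises the β-actin N-terminus, where the isoforms differ most, and it discriminates well against muscle actins. To change shortening, it would have to occupy enough thin filament sites to disturb activation or sliding. A modest load of a selective antibody, far outnumbered by sarcomeric actin, is very unlikely to do that.

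The stocks could also differ in azide or ascites components, which matching the IgG amount would not equalise. These would have to persist or cause lasting injury to matter the next morning. Dilution during loading, medium replacement and overnight recovery should leave little effect, particularly as azide inhibition is reversible. Putting both antibodies in the same buffer removes the azide difference altogether.

On your assumption, shortening amplitude should be essentially the same in AC-15 and control IgG cells. Expect overlapping traces and a ratio near 1 for shortening as a percentage of resting length, with ordinary scatter between cells and hearts. Both groups may shorten less than freshly isolated cells, but that would not alter the comparison.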